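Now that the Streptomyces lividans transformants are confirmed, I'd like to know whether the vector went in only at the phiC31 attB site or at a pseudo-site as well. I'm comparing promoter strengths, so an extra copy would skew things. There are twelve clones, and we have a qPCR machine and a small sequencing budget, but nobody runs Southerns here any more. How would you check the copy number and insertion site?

I'd combine junction PCR with qPCR on all twelve, using spore-purified clones.

1. Amplify attL, attR and empty attB, with the parent as a control and 5% DMSO. You want both junctions and no empty site.
2. Test for intact vector attP, which flags tandem copies or free plasmid.
3. Run triplicate qPCR for the vector backbone against a single-copy gene near attB, since origin proximity skews ratios. Check primer efficiencies and calibrate with a plasmid carrying both amplicons. A ratio near two with correct junctions and no attP suggests a pseudo-site copy.
4. Use nanopore genome sequencing at 30 to 50-fold coverage for ambiguous clones you need to keep, as it locates every insertion.

Otherwise, discard the oddities and keep three single-copy clones per promoter where possible.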